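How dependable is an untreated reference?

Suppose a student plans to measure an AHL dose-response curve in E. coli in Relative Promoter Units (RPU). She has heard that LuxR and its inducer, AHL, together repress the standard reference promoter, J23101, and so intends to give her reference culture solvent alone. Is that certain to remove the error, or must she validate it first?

It removes this error, and she needs no preliminary test. Although the molecular mechanism is unknown, the repression requires both LuxR and AHL, so withholding either prevents it. In TOP10 cells in supplemented M9, with a low-copy red reporter and abundant LuxR, a reference given 20 μM AHL loses about three quarters of its output, inflating RPU four- to fivefold. Ordinary doses cost less.

Two separate matters fall outside that assurance. A fixed denominator cannot correct a global fall in expression on induction. Also, a LuxR cassette on the reporter plasmid can itself halve output from a medium-copy vector, though it matters little on a low-copy one. Including the cassette in both constructs is worth trying first, but cancels the loss only if both fall proportionally. Comparing their uninduced outputs with and without it settles that point.

She should proceed with matched constructs, averaging S = (dF/dt)/OD over exponential growth from background-subtracted fluorescence F and optical density OD. She should then divide S at every dose by the single solvent-only reference value, and state that reference's LuxR and AHL status.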